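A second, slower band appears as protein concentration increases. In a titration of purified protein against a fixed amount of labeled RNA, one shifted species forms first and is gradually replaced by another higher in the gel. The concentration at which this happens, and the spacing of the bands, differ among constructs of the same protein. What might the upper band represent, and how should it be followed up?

The upper band is most likely a second protein molecule binding the same RNA, either at a weaker site or through protein contacts. Constructs differ in affinity, size and charge, which would change both its onset and the spacing. In a self-associating protein, disabling one binding domain may also favor larger multimers.

First add unlabeled tRNA, since preferential loss of the upper band suggests nonspecific binding. Then shorten the RNA to one site. If the band persists, suspect protein dimerization and check the protein alone by SEC-MALS. Size unexpectedly slow complexes at several protein concentrations too, since steadily rising mass suggests multimers. To count copies, mix MBP-tagged and untagged protein, which should give an intermediate upper band if two are bound.

When comparing constructs, count both bands as bound for an overall apparent affinity, or fit all three species to a two-step model. Measure each prep's active fraction before interpreting differences in onset, and read them as domain contributions only if stoichiometries match.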